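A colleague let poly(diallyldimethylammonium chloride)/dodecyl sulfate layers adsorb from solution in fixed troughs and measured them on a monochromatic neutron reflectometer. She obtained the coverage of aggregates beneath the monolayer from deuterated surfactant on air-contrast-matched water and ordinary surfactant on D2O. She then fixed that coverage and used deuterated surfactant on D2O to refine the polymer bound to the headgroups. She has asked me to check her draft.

Her bound-polymer value could be wrong, because it may be compensating for aggregates that the third sample lacks. Coverage can vary with isotopic composition in adsorbed layers too, even when two contrasts agree. She should share the monolayer, bound polymer and layer thicknesses, then simulate and fit the fractions of underlying surfactant and its attached polymer for each contrast, allowing both to vanish. The effect's size and direction here are uncertain, so separate values must clearly outperform a fully shared fit. Any zero should read "no extended structures resolved".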